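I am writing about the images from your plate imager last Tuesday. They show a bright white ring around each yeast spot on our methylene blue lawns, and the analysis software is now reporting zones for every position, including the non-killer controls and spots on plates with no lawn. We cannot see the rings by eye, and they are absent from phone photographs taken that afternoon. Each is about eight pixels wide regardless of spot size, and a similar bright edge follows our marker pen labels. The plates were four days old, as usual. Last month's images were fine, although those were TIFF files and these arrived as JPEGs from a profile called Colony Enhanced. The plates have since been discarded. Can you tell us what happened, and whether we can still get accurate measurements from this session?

The rings are almost certainly sharpening halos introduced by the Colony Enhanced profile. Sharpening adds a bright fringe of fixed width at strong edges, which explains the constant eight pixels and the outlined pen marks. The software is then reading that fringe as a zone. JPEG compression alone is unlikely to be responsible.

Please set aside the automated results. What can be recovered depends on the files that remain.

- If unprocessed originals are still on the imager or its computer, export them as TIFFs with enhancement off and reanalyse them. This should give accurate measurements, so check soon in case they are overwritten.

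- If only the JPEGs survive, converting them to TIFF will not undo the processing. Zones extending well beyond the halo can be measured approximately by hand, but narrow zones should be recorded as unscorable. Do not simply subtract eight pixels, because the halo may overlap real clearing.

- Your phone photographs can provide a cross-check if they were taken square on, using the dish diameter for scale.

Without originals, repeat any plates for which small differences matter. Before the next run, restore last month's profile and image one plate with both settings, including a non-killer spot and a pen mark. The rings should appear only with Colony Enhanced. Keep future plates refrigerated until the images have been checked.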